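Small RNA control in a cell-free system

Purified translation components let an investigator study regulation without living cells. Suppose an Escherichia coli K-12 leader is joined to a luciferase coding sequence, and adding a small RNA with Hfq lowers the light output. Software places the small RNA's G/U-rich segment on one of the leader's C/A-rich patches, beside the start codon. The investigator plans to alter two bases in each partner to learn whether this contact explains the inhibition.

The leader has more than one C/A-rich patch, so the same small RNA bases may pair in two places. Altering those bases would break both duplexes. If inhibition requires both, repairing one gives no rescue, even though that contact is real. Before making templates, search the leader and early coding region for every complement to the segment, allowing wobble pairs. With two candidates, transcribe versions compensated at each alone and at both. Translate each without small RNA, with the original and with the mutant. A specificity switch confined to the doubly compensated transcript implicates both sites.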